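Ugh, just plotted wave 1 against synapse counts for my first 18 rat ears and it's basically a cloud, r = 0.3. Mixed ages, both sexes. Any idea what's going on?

Most likely your synapse range is small compared with everything else that moves wave 1. In rats, sex and head size are big contributors, with large males tending to give smaller waves, and older ears add threshold shifts. Also, with 18 ears, r = 0.3 has a confidence interval of roughly -0.2 to 0.7, so a decent relationship is still possible.

Color the plot by sex, age and threshold first. Then compare paired CtBP2/GluA2 counts with tone responses from the matching place, using amplitude about 30 dB above threshold. Try 60 dB SPL too, if measurable, since in aging mice it tends to track counts better than 80 dB or growth slope. Rats may differ, so check all three. Average ears from the same rat, since they aren't independent.

If it's still a cloud, retest a few rats with the electrodes repositioned. Poor repeatability points to technique, while good repeatability suggests you need more animals and a wider range of loss.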